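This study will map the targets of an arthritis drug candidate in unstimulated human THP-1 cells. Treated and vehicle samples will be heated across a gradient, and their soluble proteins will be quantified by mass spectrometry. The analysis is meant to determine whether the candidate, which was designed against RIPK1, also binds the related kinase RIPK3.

RIPK3 needs its own positive control, because its inhibitor GSK′872 binds without detectably shifting it in western blot heating assays of unstimulated U937 cells and mouse dermal fibroblasts. If that carries over to THP-1 mass spectrometry, unchanged curves could falsely suggest selectivity.

We will therefore include triplicates with 20 µM GSK′872 and with the RIPK1 reference GSK′481, repairing the assay if neither responds. Without a reproducible GSK′872 shift, RIPK3 negatives will be recorded as uninformative. We will resolve all RIPK3 negatives by dye-based melting and activity assays on purified kinase domain, with GSK′872 as the control.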